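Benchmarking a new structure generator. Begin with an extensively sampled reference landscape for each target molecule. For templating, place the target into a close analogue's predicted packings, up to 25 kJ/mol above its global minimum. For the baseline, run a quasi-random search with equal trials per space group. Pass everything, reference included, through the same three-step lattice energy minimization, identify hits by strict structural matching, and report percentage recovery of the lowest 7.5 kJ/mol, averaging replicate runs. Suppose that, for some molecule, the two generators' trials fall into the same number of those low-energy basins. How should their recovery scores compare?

We can write the score as a fraction: the number of distinct reference minima recovered, divided by the number within 7.5 kJ/mol of the reference global minimum. Both generators share the denominator. We have also supposed that their trials fall into the same number of those basins, so the numerators can differ only if something between landing in a basin and being counted treats them differently.

The candidate is strict matching. A templated start might arrive with a cell inherited from the analogue, while a quasi-random start approaches from a loose packing. If they stopped at slightly different geometries, we might accept one and reject the other. How much would that take? With an illustrative 50 reference structures, each false rejection costs two percentage points, so a ten-point gap needs five more basins lost by one method, with every visit to each of them failing to match.

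That is unlikely here because everything, including the reference, goes through the same three-step minimization. Converged structures in the same basin end at essentially the same geometry on the same energy surface, wherever they started. The remaining numerical differences are normally much smaller than structural matching tolerances. An unusually flat basin might cause an occasional miss, but we have no reason to expect a substantial bias towards either generator.

So we should get the same recovery score for both, apart from an occasional borderline match. They need not recover the same structures, and one may reach its basins in fewer trials or revisit them more often, but percentage recovery counts each basin only once. The 25 kJ/mol template window and the equal allocation across space groups affect which basins are reached, and that is already accounted for in our supposition.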